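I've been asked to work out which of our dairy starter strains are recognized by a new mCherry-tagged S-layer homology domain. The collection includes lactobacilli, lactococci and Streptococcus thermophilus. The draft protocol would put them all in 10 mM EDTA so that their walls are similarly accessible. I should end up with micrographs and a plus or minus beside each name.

What would a minus mean? It would only tell me that the strain stays dark in EDTA. The corresponding domain of LysBT1 lights up untreated Geobacillus stearothermophilus and E. coli BL21(DE3), and 10 mM EDTA abolishes both signals. Geobacillus is Gram-positive, so my strains' lack of an outer membrane is no reassurance. Whether our domain shares this behavior is something I have to check.

I'll halve each washed, exponential-phase culture, even those I expect to be negative, and leave EDTA out of one half. Both halves get 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour at 37°C, followed by two washes. I'll hold the exposure constant and include free mCherry and the domain's native host.

My table needs four categories: labeled in both, EDTA-sensitive, treatment-dependent, and no detectable binding. The last requires two dark halves and a labeled host. Before describing a surprising positive as specific, I'll try a binding-site mutant that cannot label the host.

I'm doubling the tubes and rewriting the protocol today.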